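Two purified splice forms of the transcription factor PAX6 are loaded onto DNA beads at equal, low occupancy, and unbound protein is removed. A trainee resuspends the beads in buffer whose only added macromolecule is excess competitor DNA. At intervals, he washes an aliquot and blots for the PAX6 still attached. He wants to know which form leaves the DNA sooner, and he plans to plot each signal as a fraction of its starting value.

Question 1. When can equal loading mislead in a DNA pulldown?

It can mislead when the readout is coactivator capture from extract. Additional factor can depress recovery even after pre-binding, so each isoform's input must be tuned using a known coactivator.

Question 2. Does that concern apply here?

It does not. The beads meet only buffer and competitor DNA, and no partner is being recruited. Loss of PAX6 is itself the intended measurement.

Question 3. How should he proceed?

He should keep the matched loading, plot the fraction remaining against time and compare the curves.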